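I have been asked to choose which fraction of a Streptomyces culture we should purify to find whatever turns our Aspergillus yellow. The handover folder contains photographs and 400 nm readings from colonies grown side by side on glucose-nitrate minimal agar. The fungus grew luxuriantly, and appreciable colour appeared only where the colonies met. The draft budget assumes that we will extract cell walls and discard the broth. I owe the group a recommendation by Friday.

I cannot discard the broth on this evidence. Dense mycelium can hide a response to something diffusible, perhaps because each cell is underdosed. I will repeat the pairing on buffered agar without added carbon or nitrogen, feeding each organism from its own 15 mm nutrient plug so that the fungus spreads thinly. If its facing edge yellows before contact, while the fungus alone stays pale, filtered broth becomes our first candidate. The evidence for this layout is only qualitative, so I will run the old plates beside it before committing the budget.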